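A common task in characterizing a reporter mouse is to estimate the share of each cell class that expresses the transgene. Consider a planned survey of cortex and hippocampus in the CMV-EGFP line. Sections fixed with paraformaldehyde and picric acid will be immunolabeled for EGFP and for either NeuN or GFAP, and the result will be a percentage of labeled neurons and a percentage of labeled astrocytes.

Before applying primary antibodies, incubate the sections in 0.1 M Tris (pH 8.0) containing 50 mM glycine for 15 minutes at 80°C. This treatment makes EGFP labeling of forebrain astrocytes much stronger and consistent. Without it they label weakly, even after long detergent treatment, although many neighboring neurons are bright. A routine survey therefore risks undercounting astrocytes while appearing technically sound. Transgene-negative sections, heated and co-stained in parallel and imaged at identical settings, define the background. Calculate the astrocyte percentage from heated sections, counting only cells that exceed this background.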